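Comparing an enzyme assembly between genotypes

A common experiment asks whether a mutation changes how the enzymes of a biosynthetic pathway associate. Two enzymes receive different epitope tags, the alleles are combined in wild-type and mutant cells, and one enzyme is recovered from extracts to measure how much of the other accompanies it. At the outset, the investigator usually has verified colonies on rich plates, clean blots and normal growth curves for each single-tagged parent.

Each combination of tags and genotype needs its own test of function. Yeast arginine synthesis shows why. Arg2 and Arg5,6 each accept a C-terminal tag, yet cells with both can require arginine. A binding map would predict safety, because Arg5,6 is cleaved and its tag should stay with the reductase, while Arg2 binds the kinase. Without SAM5, this requirement disappears, and tagged Arg7 with tagged Arg5,6 fails instead. Weakening of a larger assembly is only an inference, drawn from plate growth in one background, and many tagged pairs function normally.

For each genotype, collect the untagged strain, both singles and independent isolates of the double. Wash them, adjust to roughly OD 0.5, and spot tenfold dilutions on rich, minimal and product-supplemented minimal plates. Failure confined to the double, with rescue by the product, places the defect in that pathway.

Next, calculate log2(final OD / starting OD) in liquid minimal medium. Stored nutrients may allow one or two doublings, so require continued growth after redilution. Replace a failing pair with redesigned, retested tags. Supplementing it yields cells whose pathway is still defective.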